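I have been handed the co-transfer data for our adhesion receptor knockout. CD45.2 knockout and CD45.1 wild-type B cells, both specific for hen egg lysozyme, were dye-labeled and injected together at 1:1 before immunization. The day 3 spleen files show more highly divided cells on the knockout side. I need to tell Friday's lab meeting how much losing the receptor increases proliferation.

Wild-type cells competing for T cell help can divide less beside a stronger neighbor, so my gap could be mostly their loss. Subtracting a control gap would leave that loss in. I need parallel littermate:wild-type transfers with the same CD45.1 preparation, ratio, dose and immunization. Using highly divided fractions, I will estimate knockout minus littermate, then CD45.1 beside knockout minus CD45.1 beside littermate, with confidence intervals across mice. Evidence for partner shifts comes from one receptor, so that second contrast is my check. Until then, I can report only a difference relative to competitors.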